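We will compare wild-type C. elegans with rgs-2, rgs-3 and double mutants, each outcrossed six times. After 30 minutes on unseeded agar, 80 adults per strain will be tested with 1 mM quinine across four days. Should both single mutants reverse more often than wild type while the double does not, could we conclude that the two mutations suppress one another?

You could not. The proposal samples a developing response once and assumes that all strains have got equally far. A change that is merely unfinished then reads as absent. Cells sensitive to the DNA-damaging drug illudin S illustrate this: they copy DNA almost normally just after exposure, and reveal their defect hours later.

In your assay, the change begins when food is removed. RGS mutants initially look defective and later hypersensitive. The singles cross over by 30 minutes, but the double requires 45 to 60, possibly because it has more excess signaling for food deprivation to dampen. Your supposed result is thus expected without any suppression.

Please rewrite this as a time course, with separate groups of every strain at 10, 30, 45 and 60 minutes, and later if responses are still increasing. Wild type belongs at each point, as its own avoidance wanes. Add buffer and 10 mM quinine, then test for a genotype-by-time interaction. If delay is the explanation, the double should reach the singles' hypersensitivity at around 45 minutes.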